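A rule fitted to typical specimens throws out genuine ones that are atypical. Single-cell analysts often keep an expression pattern only if its genes share a pathway. That can discard a real response to disturbed chromatin, possibly because each cell switches on different genes, and so the population looks too uniform.

Immunologists identify Thetis cells in mouse lymph nodes by requiring the marker RORγt. One subset makes so little that many of its members go uncounted in young mice. In both fields, the losses fall on one class.

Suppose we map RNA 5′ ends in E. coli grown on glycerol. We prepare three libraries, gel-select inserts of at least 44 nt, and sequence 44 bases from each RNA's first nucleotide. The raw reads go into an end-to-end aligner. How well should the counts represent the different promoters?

Here too is an all-or-nothing test, which will erase any class unable to meet it. The whole read must match, so a short insert followed by adapter fails like a dim Thetis cell. Promoters yielding short products will look too quiet.

You might think the gel excludes those inserts, but it guarantees no minimum length. About half the reads can run into the 3′ adapter, though evidence is thin, so measure your own fraction. Trim the adapter, leaving 5′ ends intact, and realign. Rescue failures by matching progressively shorter 5′ prefixes, stopping around 14–16 nt. Then count short and full-length inserts separately, because they can come from different loci.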